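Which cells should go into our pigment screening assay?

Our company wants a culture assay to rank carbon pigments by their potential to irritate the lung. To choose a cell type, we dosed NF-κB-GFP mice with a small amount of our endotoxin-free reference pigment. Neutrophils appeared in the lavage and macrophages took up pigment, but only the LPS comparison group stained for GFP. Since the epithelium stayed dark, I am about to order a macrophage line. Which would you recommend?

Hold the order, because you have not yet identified the responding cells. Weak sterile stimulation can recruit neutrophils without visible reporter staining anywhere, and a good LPS result does not establish sensitivity to weak signals. Macrophages can also fill with carbon without inducing inflammatory genes, while type II cells make the chemokines. Your screen could therefore pass irritating pigments.

First expose ordinary mice to pigment, vehicle or LPS, with a minimum of four independent preparations per condition. Isolate type II cells at about 12 hours, and sorted, neutrophil-free macrophages at 3, 6 and 12 hours. Quantify Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz by qPCR. Subtract the mean Actb and Hprt Ct from each target Ct, then subtract the corresponding vehicle value to get ΔΔCt. Fold induction is 2^(−ΔΔCt).

Build the assay around whichever population consistently induces several targets, with no requirement for GFP. Then confirm that your cultured cells reproduce that response to the reference pigment. Recheck for other materials, since silica, fibres and endotoxin-bearing dusts can activate macrophages.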